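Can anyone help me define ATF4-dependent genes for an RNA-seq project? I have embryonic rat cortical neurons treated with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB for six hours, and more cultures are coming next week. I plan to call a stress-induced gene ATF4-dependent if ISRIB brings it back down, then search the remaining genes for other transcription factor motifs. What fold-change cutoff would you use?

No cutoff will work unless ISRIB actually removed ATF4, and in your neurons it may well not have. Under these conditions it can leave ATF4 almost fully induced while partly restoring translation. Real targets would then land in your "independent" list. Your "dependent" list could partly reflect glia, which, like HEK293 cells, do lose ATF4 with ISRIB.

Published experience is mixed, so check next week's cultures first. Repeat your groups and add thapsigargin plus 2 µM GSK2606414, a PERK inhibitor. Quantify nuclear ATF4 in MAP2-positive and MAP2-negative cells, measure neuronal translation by homopropargylglycine labeling, and verify your ISRIB in HEK293 cells. Compute (stress − stress with inhibitor)/(stress − vehicle) for each measurement, and see whether CHOP and heme oxygenase 1 remain elevated.

If translation rebounds while neuronal ATF4 holds, label your existing contrast "ISRIB-responsive". The PERK inhibitor should lower ATF4 and give you better candidates, but PERK has other effects too. Confirm dependence by knocking down ATF4 before you start the motif search.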